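A G turns into a U, here and there, in viral RNA sequenced from a mosquito's artificial blood meal. Some batches have an excess of these changes, probably through oxidation. They pass quality filters, making the starting virus population look more varied than it is.

Researchers genotyping single nuclei can also find too much. Well-supported reads label cells as mutant in lineages that should lack the variant, possibly through amplification and barcode errors. In each case, a large search collects mistakes that look like sound data.

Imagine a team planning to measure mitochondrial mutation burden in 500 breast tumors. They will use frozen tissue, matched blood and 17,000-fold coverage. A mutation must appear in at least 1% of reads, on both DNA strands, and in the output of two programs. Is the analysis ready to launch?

The team will make millions of decisions, judging each by how well it is supported. But a consistent error earns good support too, and it need only arise rarely to rival a scarce signal. The two programs, like the viral quality filters, inspect reads that already contain the mistake. Unmutated positions, like normal nuclei, supply the opportunities. The burden could be overstated severalfold.

The resemblance does not extend to chemistry, and checking only for oxidation would miss the problem. In tumor mitochondrial DNA, artifacts that survive these safeguards at 1–5% show up as excess T>G, for reasons unknown. The team should start with a 5% cutoff, then compare the substitution types above it with those at 1–2%, 2–3% and 3–5%. They should go lower only if every added band looks the same, and report a T>G-rich pile-up as unresolved.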